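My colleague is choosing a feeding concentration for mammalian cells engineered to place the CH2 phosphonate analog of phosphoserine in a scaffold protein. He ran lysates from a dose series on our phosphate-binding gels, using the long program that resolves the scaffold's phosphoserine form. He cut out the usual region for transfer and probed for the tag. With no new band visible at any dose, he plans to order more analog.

Before ordering anything, he should rerun those lysates for less time and transfer the entire resolving gel. On Phos-tag gels, analog-bearing protein can lag far behind even the phosphoserine form, although pKa reasoning predicts a smaller shift. His long program may have smeared the product, and his trimming may have discarded it.

I would try an 8% gel at 25 mA for about 100–120 minutes, with serine, phosphoserine and analog versions of the scaffold made in E. coli. Evidence across proteins is sparse, so these standards should decide the timing. The right run is the shortest that leaves the analog compact and clearly separated, even though the other two still overlap.

He should also load a no-analog lysate and wild-type scaffold from the same cells, since native phosphorylation can add bands. For each dose, he can then divide the intensity of the high, analog-dependent band by the sum of the high and low bands. A substantial lower band is normal even with generous feeding. The two bands should merge on ordinary SDS-PAGE, and tandem mass spectrometry should verify the residue.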